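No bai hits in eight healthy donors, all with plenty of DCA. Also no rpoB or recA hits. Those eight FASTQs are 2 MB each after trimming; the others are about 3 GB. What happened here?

Those eight files are nearly empty, so the missing bai hits say nothing about the donors. A 2 MB FASTQ holds at most a few tens of thousands of reads, about 1,500 times less than your others. Every bacterium carries rpoB and recA, so losing those too points to missing data.

The quickest check is to run seqkit stats on the raw files and each intermediate, then compare the counts with the facility's demultiplexing report.

- If the raw files are full size, the reads were lost in processing, which is my first guess. Read the trimming log for a killed job, a full disk, mismatched mates or a minimum length longer than the reads. Also check that you didn't pick up the unpaired output, or the human reads from host removal. Correct that step and rerun.
- If the raw files are tiny but the facility reports normal yields, the transfer or lane merging was incomplete. Download them again and compare checksums.
- If the facility's counts are tiny too, look at the undetermined reads. Abundant unassigned index pairs suggest a sample sheet error, such as a reverse-complemented i5, and demultiplexing again will recover the data without new sequencing.
- If the reads aren't there either, or the raw reads are mostly adapter dimer, the libraries failed or were underpooled. Check their concentrations and fragment traces, then repool good libraries or remake bad ones from the DNA. Re-extract from stool if the DNA is poor.

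Since all eight are healthy donors, find out whether they shared a plate, run or download source. If they were handled separately from your other samples, that batch difference will also matter when you compare groups.

Treat them as missing until they are recovered, and confirm that rpoB and recA counts resemble those in the other samples before reading the bai results. A minimum read count check after trimming, say one million pairs, will catch this kind of failure next time.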